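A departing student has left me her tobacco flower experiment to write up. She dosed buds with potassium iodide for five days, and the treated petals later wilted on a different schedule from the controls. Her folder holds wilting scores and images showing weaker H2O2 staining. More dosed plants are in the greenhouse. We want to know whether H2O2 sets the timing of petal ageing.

A quick write-up would blame peroxide loss alone, although superoxide may have changed too. Repeated iodide increases superoxide staining in mature Arabidopsis petals. Not every lab finds the same, so I must test tobacco directly.

I will divide sibling petals between dihydroethidium for superoxide and CM-H2DCFDA for H2O2. Since treated petals may glow more with dihydroethidium, they will determine its gain for all samples. After background subtraction, I will express each signal relative to mock. If both have moved, both remain candidate explanations for the wilting.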